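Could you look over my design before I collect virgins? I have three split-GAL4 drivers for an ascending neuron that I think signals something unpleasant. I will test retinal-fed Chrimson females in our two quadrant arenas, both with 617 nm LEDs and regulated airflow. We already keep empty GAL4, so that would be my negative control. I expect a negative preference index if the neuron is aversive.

Get empty split-GAL4 before you start. With Chrimson, it is attracted to red light under your conditions, whereas empty GAL4 is not. Your neuron could be aversive and only bring the index down to zero, which your present design would call no effect.

Cross that control and all three drivers to one Chrimson stock. Run identically reared groups of 20 females, aged 3–7 days, with control groups interspersed in each arena, so that both rigs have their own baseline.

Use 30 seconds apiece for acclimation, light, rest and reversed light. Score (lit − unlit) / total over the closing five seconds of each light period and average the two. Within each arena, test each driver's mean minus the control mean, using groups as replicates and adjusting for multiple comparisons.

A lower score could also mean that a driver stock lacks the control's bias, so repeat hits and controls with and without retinal. An undiminished gap without it suggests a stock difference. Check brain and nerve cord expression too. Base your claim of avoidance on a retinal-dependent drop below empty split-GAL4 that holds across drivers.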